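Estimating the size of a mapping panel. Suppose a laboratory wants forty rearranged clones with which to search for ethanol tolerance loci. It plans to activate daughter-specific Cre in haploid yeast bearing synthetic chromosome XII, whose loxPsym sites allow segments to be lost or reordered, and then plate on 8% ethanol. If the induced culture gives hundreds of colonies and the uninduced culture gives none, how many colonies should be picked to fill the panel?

Pick roughly 160 and genotype them. In this strain and selection, only about a quarter of survivors show changes by PCR across loxPsym sites, despite a blank control, and most sequenced PCR negatives show no rearrangement either. Forty untested colonies would therefore leave the panel well short. To reduce screening, select simultaneously for ethanol tolerance and a heritable Cre reporter, such as an inversion that switches on LEU2. Admit only clones with confirmed changes, and credit a rearrangement with tolerance only after mapping it by backcrossing and recreating it in the parent.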